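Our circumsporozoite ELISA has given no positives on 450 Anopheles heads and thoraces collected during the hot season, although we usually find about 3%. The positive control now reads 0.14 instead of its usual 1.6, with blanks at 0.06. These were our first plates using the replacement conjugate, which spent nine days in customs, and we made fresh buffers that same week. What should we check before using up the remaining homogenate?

My best bet is that the conjugate lost activity in customs, with the new buffers a close second. With the positive control barely above blank, these plates are invalid, so the 450 mosquitoes are still untested. Keep the homogenates frozen at −20 °C or below and troubleshoot with controls only.

First, ask whether anyone added sodium azide to the buffers, because it inhibits peroxidase. Check that the PBS and blocking buffer are near pH 7.4, and that no Tween or casein got into the coating solution. Confirm the conjugate's reconstitution and dilution too, since the new lot may have a different concentration.

The quickest test is to add a few microlitres of working conjugate to 100 µl of substrate, which should colour strongly within minutes. Do this with conjugate diluted in your new buffer and in clean PBS. Colour only with PBS points to the buffer. If neither develops, try any working peroxidase conjugate. Colour then implicates your replacement, while none means you need fresh substrate.

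Good colour only proves that the enzyme works, so follow with one plate comparing new and old conjugate, if any remains, in your current buffers and independently made ones. Run duplicate positive control dilutions and blanks for each combination. If everything stays weak, try a fresh control vial and fresh capture antibody, and check that the antibodies and control all match the same Plasmodium species.

A mildly weakened conjugate may work at two to four times the concentration if negatives stay low, but with this much signal lost I would request a replacement, shipped cold. Retest samples once the control is back near 1.6 and its low dilutions are detectable, saving enough to confirm positives after heating at 100 °C for ten minutes. If reagents are slow to arrive, Plasmodium PCR on the homogenate is a fallback, although its rates won't be directly comparable with your earlier ELISAs.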